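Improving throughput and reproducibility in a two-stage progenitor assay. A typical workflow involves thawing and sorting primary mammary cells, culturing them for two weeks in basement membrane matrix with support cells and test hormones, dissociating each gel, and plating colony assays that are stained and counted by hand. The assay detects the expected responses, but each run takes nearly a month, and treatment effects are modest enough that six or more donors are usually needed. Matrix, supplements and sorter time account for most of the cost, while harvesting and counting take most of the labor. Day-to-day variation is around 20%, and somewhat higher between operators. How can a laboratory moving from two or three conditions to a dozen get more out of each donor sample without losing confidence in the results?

I would miniaturize the assay and split it into a screen and a confirmation. Screen all twelve conditions within each of three donors, then test the best two or three in six or more new donors.

- For estradiol on luminal progenitors, pilot gels without support cells, seeding about 50,000 progenitors per 50 µL gel. Fibroblasts can raise the vehicle baseline and mask the hormone, so omitting them may enlarge the effect and save donors. This may not hold in every lab, so compare survival and response with and without them. Keep feeders in the colony assay.
- Move to 96-well gels of about 30 to 50 µL, keeping cell density and any support cell ratio constant. Run triplicates with a positive control and six vehicle wells, since every comparison depends on vehicle.
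- Sort once per donor and seed from a master mix. Reserve single lots of matrix and supplements, and bank support cells.
- Harvest by multichannel pipette in small, timed batches, with conditions randomized and one operator per donor.
- Plate a fixed fraction of each gel and report colonies per input cell, which removes a noisy cell count. Image the dishes and validate automated counts against manual ones.
- Analyze log yields with donor as a blocking factor, correcting for multiple comparisons. A frozen reference sample in each run will reveal drift.

First compare the old and new formats side by side on two or three donors, checking that the known effect survives. If small gels prove noisy, use 48-well plates. Magnetic enrichment can replace sorting when purity is less critical, and a seven-day culture is worth piloting, but adopt either only if it ranks treatments as the full assay does.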